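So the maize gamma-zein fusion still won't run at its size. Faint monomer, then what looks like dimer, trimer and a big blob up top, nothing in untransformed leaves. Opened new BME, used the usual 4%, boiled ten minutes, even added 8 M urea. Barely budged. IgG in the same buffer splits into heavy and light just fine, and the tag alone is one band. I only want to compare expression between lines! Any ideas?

You can compare lines without getting a monomer, and I'd use a dot blot against the tag. The ladder is almost certainly your fusion, since gamma-zein fusions pack into protein bodies and are so cysteine-rich that 4% BME may only partly reduce them.

Extract equal weights of matched leaves in 12.5 mM sodium borate at pH 10 with 1% SDS and 100 mM fresh DTT, shaking for an hour at room temperature before spinning. Protein bodies pellet, so clearing a mild extract first can discard your product. Dilute at least tenfold to lower the SDS and spot twofold dilutions onto nitrocellulose, using three plants per line. Include untransformed leaf for background and one reference line on every membrane, and compare within the linear range. Re-extract the pellets from a high and a low line once, since incomplete recovery could distort the ranking.

If you also want a cleaner gel, these are the causes I'd test side by side on one extract, likeliest first:

- Disulfides may be surviving or re-forming. Your IgG shows that the BME works, but its interchain bonds are easy to reduce. The dose your fusion needs is uncertain, so compare 4, 10 and 30% final BME in a fume hood, keeping protein concentration and heating identical. You can also try 50 mM neutralized TCEP, or block re-formation with 20 mM DTT followed by 60 mM iodoacetamide at pH 8 for 30 minutes in the dark. Improvement implicates the cysteines.
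- The zein domain may be sticking to itself noncovalently, which boiling can worsen. Compare boiling with 30 minutes at room temperature and ten minutes at 70°C, keeping any urea samples below 37°C. More monomer with less heat points to this cause.
- Oxidized leaf phenolics may be crosslinking it during grinding, which reductant won't reverse. If neither test helps, grind fresh tissue directly into reducing buffer with 2% PVPP.

If the dots have too much background, run the western with your best reducing conditions. Compare monomer bands only if the ladder collapses in every line, or differences in crosslinking could look like differences in expression. Otherwise, integrate the whole lane, including the blob. Large species transfer poorly, so treat that as an approximate ranking, which is usually enough to pick your best lines.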